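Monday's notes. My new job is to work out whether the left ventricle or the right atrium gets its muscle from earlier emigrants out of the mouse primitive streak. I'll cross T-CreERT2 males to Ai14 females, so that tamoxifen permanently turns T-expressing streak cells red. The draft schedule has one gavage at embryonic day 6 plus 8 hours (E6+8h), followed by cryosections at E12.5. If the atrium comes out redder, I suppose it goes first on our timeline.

That would put my timeline backwards. In these mice, an E6+8h dose marks most atrial muscle and about a third of ventricular muscle, yet ventricular progenitors leave first. Tamoxifen acts for at least a day, so later cells are exposed too.

What I need is the order in which the chambers stop taking label as I postpone treatment. I'll use two-hour matings as E0 and assign separate mothers to E6+8h, E6+21h, E7, E7+7h and E7+11h. The gavage dose is 0.08 mg per unit body weight. I take that to mean per gram and will confirm it against our animal protocol. Another mother gets vehicle to reveal leakiness. I'll stage parallel litters by morphology at each dosing time, expecting a mixture of stages.

At E12.5 I'll divide red muscle by total muscle in each chamber. Ventricular label should be mostly gone with the E7+7h dose and absent with E7+11h, when atrial coverage averages a fifth or less.

I'm requesting all five groups, and the chamber that loses label first goes first.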